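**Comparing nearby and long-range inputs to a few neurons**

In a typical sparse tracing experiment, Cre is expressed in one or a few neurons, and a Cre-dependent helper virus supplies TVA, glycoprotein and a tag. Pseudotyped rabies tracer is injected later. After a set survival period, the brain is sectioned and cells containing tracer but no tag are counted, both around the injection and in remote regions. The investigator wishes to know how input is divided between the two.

Raw counts overstate the nearby share. Even split-ATG helpers leak TVA without Cre, admitting properly pseudotyped tracer into tag-negative cells. These can rival one starter's local inputs, although remote regions stay clean.

Prepare several no-Cre controls with identical injections, sampling and survival time, since labelling accumulates. With local count L, distant count D and control local count B, report (mean L − mean B)/mean D. Then recalculate each brain as (L − Bmax)/D, using the highest control count, and claim only what survives. Where L does not exceed Bmax, retain the brain and report its local labelling as indistinguishable from background.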